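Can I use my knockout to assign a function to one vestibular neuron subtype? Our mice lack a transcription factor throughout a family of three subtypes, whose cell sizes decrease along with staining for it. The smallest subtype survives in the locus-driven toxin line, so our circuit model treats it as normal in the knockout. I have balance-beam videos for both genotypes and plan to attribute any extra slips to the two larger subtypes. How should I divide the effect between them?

Your smallest subtype was classified by survival, which leaves room for expression too low to kill but high enough to matter. Deletion could shrink those cells further, alongside the larger ones, and weaken their contribution to balance. Your model would then blame the wrong neurons.

Before dividing anything, quantify their mRNA by fluorescent in situ hybridization, using knockouts to check specificity. If they express it, let all three subtypes vary, and use subtype-restricted deletions to assign the slips. The precedent involves just one factor, so check small-cell size in your own animals.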